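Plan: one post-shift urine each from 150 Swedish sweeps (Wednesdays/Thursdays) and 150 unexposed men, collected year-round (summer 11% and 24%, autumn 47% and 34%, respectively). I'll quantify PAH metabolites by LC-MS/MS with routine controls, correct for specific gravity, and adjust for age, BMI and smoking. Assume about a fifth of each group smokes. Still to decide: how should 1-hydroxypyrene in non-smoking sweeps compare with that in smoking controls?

Let's put the pyrene sources side by side, using rough figures. Food supplies everyone with something like a microgram a day. A cigarette delivers perhaps 50 to 100 nanograms, so fifteen add about another microgram. That fits smoking raising urinary 1-hydroxypyrene around two- or threefold.

Now we take a sweep breathing about ten cubic metres per shift. Even a few tenths of a microgram of pyrene per cubic metre supplies several micrograms, and soot on the skin adds more. The risk is that gloves, cleaner fuels or days spent on ventilation work shrink this to the cigarette dose. That will happen for some men, but probably not for the typical sweep. These doses are far too small to saturate metabolism.

Could we be sampling too early? Skin absorption is slow, so the peak may come after the shift. But with a half-life of roughly 6 to 35 hours, Wednesday and Thursday samples also carry the previous days' uptake.

Season differs too, with more controls sampled in summer. Even a twofold seasonal effect, acting on a 13-point imbalance, would move the comparison by only about 10%.

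So we should expect non-smoking sweeps to have higher 1-hydroxypyrene than smoking controls, roughly twofold as a working estimate, with overlap between heavy smokers and lightly exposed sweeps. We should compare those subgroups directly, about 120 men against 30, since the smoking-adjusted group coefficient answers a different question.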